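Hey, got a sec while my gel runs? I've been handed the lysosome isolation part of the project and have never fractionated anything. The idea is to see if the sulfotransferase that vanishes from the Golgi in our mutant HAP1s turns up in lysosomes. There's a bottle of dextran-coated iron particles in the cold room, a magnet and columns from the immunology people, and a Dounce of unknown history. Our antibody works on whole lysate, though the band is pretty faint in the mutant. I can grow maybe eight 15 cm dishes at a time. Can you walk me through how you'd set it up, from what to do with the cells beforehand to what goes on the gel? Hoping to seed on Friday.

Sure. Load the lysosomes with iron and pull them out on the magnet, but give half the cells protease inhibitors first, or your enzyme may be digested before you harvest. Avoid bafilomycin, which can block iron delivery and strand the enzyme in the Golgi. Make Friday's run a two-dish pilot to check the particles and Dounce.

1. For the real run, use two dishes each of parental and mutant, with and without inhibitors. Seed for about 80% confluence at harvest.
2. Check that the particles are sterile and azide-free. Feed at roughly 1 mg/mL iron for 24 hours, testing lower doses if cells suffer. Wash three times and chase for 24 hours.
3. During the chase, add 100 µM leupeptin and 10 µg/mL each of E-64d and pepstatin A, or vehicle.
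4. Working cold from here, scrape in PBS, pellet, and resuspend in 1 mL of 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and protease inhibitors. Don't use detergent or freeze the cells.
5. Dounce with the tight pestle, checking with trypan blue every ten strokes, until about 80% are broken with nuclei intact. If it won't break them, try ten passes through a 25 to 27 gauge needle.
6. Spin at 800 g for 10 minutes. Save 5% of the supernatant as input and load the rest onto an equilibrated column on the magnet. Keep the flow-through and wash three times.
7. Elute off the magnet, pellet at 20,000 g for 20 minutes, and dissolve in 30 µL sample buffer.
8. Run 1 to 2% of input and flow-through beside most of the eluate on a gradient gel. Probe for your enzyme, LAMP2, cathepsin D, GM130 and calnexin, plus EEA1 if available.

You're hoping for more enzyme relative to LAMP2 in the inhibitor-treated mutant than in treated parental, with little GM130. Untreated mutant lysosomes may hold more or less than parental, depending on how fast they digest it. Keep the whole membrane and take a long exposure, since small fragments may be all that's left. A blank even with inhibitors is inconclusive, as digestion can continue and remove your epitope. Include a no-iron dish in the pilot to reveal nonspecific sticking, and if recovery stays poor, switch to TMEM192-3xHA LysoIP.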